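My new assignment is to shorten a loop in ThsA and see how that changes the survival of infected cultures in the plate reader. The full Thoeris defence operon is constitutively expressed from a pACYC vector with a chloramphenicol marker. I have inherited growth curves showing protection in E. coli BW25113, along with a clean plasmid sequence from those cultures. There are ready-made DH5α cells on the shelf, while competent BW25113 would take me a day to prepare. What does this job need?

I must put the finished assembly directly into BW25113, even though preparing the cells costs a day. It is the only host in which I know this operon stays intact and works.

DH5α is tempting, but efficient uptake and a recA mutation do not tell me whether it tolerates Thoeris. If the active system harms it, my plate will favour clones with a damaged operon. Those cultures would collapse after infection, and I could wrongly conclude that the loop is essential. Support for this concern is thin and comes from a different defence system. I could check it by putting a wild-type assembly into both strains and comparing the fractions of intact, active clones.

First I will shorten the loop in a plasmid containing thsA alone and verify the edit. Next I will amplify that gene and copy the rest of the operon plasmid in two overlapping sections. After gel purification I will assemble the three pieces, with an unedited assembly in parallel. Both reactions will go into BW25113, followed by recovery and selection on 25 µg/mL chloramphenicol.

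Several colonies from each need whole-plasmid sequencing, because reads across the junctions would miss a distant frameshift. Correct clones will be frozen in BW25113.

If both builds keep showing assorted inactivating changes, I will reconsider the host before picking more colonies. If only the edited build suffers, I will suspect the edit. The same error every time will send me back to my template and primers.

Finally, I will run growth curves and plaque assays on the variant, wild type, thsA deletion and empty vector, with at least three biological replicates. The empty-vector titre divided by the variant's titre will give me a fold protection to set beside the curves.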